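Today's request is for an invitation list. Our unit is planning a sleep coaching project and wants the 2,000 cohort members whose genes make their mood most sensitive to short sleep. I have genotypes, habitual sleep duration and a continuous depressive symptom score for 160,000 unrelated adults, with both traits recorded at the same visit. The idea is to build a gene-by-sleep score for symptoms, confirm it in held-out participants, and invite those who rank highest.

A hasty list could select people whose sleep responds to their mood, when we want people whose mood responds to their sleep. Both traits are heritable, and either could modify genetic effects on the other.

Suppose sleep E contains g×Y, a genetic value times symptoms. My scan would pick up g's variants, and the resulting score times reported sleep would contain roughly g²×Y. That predicts symptoms automatically, so the score would pass its held-out check. Neither robust standard errors nor another cohort would remove the bias. I need sleep's additive polygenic score in the product, since it does not carry g×Y.

Before ranking anyone, I will do the following.

1. I will standardize both traits and reserve 20% of people as the target set.
2. In the other 80%, I will fit Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) and E ~ dⱼGⱼ for every dosage Gⱼ, with covariates.
3. In the target set, I will build and standardize S_add, S_int and S_E, weighting dosages by a, b and d respectively, and confirm that S_E predicts sleep.
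4. I will test β₄ in **Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×S_E) + covariates + ε**, leaving reported sleep as a main effect.
5. I will exchange the traits, redo both scans and the test, and correct for two directions.

Power worries me, because a score captures little of sleep duration. If prediction is poor, this test is unsuitable. Its support is also mainly simulated, so I will check it on our genotypes with null and one-way interactions, with and without sleep-dependent residual variance.

If only the sleep-to-mood test is significant and the reverse had reasonable power, I will rank by S_int, without promising that coaching will help. Two significant tests may mean two-way modification. If only the product with reported sleep shows anything, I will tell the unit that the basis for the invitations is unresolved.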